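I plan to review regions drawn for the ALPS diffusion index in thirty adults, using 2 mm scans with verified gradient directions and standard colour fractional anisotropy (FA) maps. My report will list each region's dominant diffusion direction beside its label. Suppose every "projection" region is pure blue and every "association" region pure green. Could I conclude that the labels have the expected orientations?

Best answer: This sounds like cases where a display is trusted to certify more than it shows. Trouble arises when a minor component, invisible in the display, feeds the quantity being reported. That happens with ALPS values: a few left–right fibres raise the index while colour and FA look normal. People measuring it should choose regions on a map that reveals crossings, for example with voxels blacked out where the middle eigenvalue exceeds about 1.8 times the smallest.

Your report, however, concerns the dominant direction, which is exactly what colour encodes. Blue means mainly head–foot and green means mainly front–back, whether or not a minority runs another way. You could draw that conclusion. Overlay the regions on the ordinary map, record each colour, and list the corresponding direction.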